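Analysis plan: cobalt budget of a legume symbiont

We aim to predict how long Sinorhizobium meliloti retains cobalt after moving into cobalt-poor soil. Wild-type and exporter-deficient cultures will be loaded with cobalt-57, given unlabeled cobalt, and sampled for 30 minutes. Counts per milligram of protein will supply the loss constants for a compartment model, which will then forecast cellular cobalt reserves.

These curves arise as label leaves, some label reenters, and unlabeled cobalt accumulates. Near inhibitory concentrations, that accumulation can impair cells and dilute their tracer. Simply using the strongest chase could therefore understate loss and exaggerate predicted reserves.

We will determine each strain's growth IC50 and test several chases, beginning near one tenth of it and far above the tracer. ICP-MS will give total cobalt before and after each. Doses that slow label loss while sharply raising total cobalt will be excluded as overload, without inferring that total export declined.

Curves will be fitted to C(t) = C0 × exp(−kt). We will compare k, k × C0 and retained fractions with unchased controls, checking C0 against the measured load. The model will treat k as a net constant and include residual tracer uptake, (Km + L)/(Km + L + U), for uptake constant Km, tracer L and chase U. A parallel EDTA chase will assess release without added cobalt.

Support for this precaution comes from limited zinc work, so our dose series will test its relevance to cobalt.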